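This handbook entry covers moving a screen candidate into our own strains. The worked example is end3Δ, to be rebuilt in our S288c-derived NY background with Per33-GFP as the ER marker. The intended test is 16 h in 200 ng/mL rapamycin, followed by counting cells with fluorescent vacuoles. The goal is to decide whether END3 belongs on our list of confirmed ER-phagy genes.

1. Count dead cells in two fresh knockouts after 3 and 16 h in rapamycin, because new end3Δ strains become too damaged to score overnight.
2. Base your choice on those counts. The library strain looks much fitter, albeit from rough comparisons of a single stock.
3. If the knockouts survive, keep the standard assay.
4. If they die, avoid prolonged damage by depleting degron-tagged End3 and Pan1 with 250 μM auxin for 90 min. Add rapamycin and score the early Atg40-Atg11 colocalization step at 3 h, with vehicle, pre-rapamycin and auxin-treated wild-type controls.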